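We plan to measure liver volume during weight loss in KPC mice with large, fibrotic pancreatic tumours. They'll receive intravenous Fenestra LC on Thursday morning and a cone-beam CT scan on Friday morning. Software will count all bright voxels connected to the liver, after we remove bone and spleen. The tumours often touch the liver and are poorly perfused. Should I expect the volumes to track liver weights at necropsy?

Your method counts on a tissue with poor initial delivery still being blank a day later. But slow starters can end up with large responses, and judging them by their opening performance underrates them. Horse neutrophils are an example. Their light signal in stimulated blood looks modest at the quarter-hour when other mammals peak, then, for unknown reasons, climbs for some forty minutes more.

The tumour is your slow starter, and it has all night. Wherever it brightens against the liver, your software may merge the two. Expect overestimated volumes in those mice, which could conceal real liver shrinkage.

Fenestra LC is sold as a liver agent, but it also collects in KPC tumours. At 24 hours, patches can be about as bright as liver, so raising the threshold won't reliably help. Nor will waiting a few days, since enhancement can persist for six. Outline each tumour by shape and position, including its dim regions, and exclude it before counting. Check that boundary by ultrasound or dissection, and scan a few excised tumours beside their livers to see how far their brightness overlaps.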